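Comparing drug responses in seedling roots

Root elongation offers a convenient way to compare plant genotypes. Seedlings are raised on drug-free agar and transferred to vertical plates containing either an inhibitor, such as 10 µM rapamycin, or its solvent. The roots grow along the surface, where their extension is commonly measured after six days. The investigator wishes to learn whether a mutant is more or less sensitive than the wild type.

Total extension reflects sensitivity well only when inhibition is steady. Rapamycin's effect may last just one or two days, possibly because it precipitates, and later growth then dilutes differences between genotypes. Therefore, mark the tips at transfer and daily thereafter. Divide each day's mean treated increment by that of the same genotype's solvent control on the same day. If this ratio rises towards 1, compare all genotypes over one interval preceding recovery. Fading has been documented only under narrow conditions, so establish the time course locally. Where inhibition holds constant, an endpoint suffices.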